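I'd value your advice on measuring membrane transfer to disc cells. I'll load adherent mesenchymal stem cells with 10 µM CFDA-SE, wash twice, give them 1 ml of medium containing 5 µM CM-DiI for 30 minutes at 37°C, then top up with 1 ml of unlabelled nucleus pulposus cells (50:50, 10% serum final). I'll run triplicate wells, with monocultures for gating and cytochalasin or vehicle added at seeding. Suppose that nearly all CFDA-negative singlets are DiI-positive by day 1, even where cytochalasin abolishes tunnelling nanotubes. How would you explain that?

Let's follow the DiI from the moment you add it. Your two washes come before that step, so they remove only spare CFDA-SE. During the 30 minutes, some DiI enters stem cell membranes, some sticks to the plastic, and the rest stays in the medium as aggregates or bound to any serum proteins. You then add the nucleus pulposus cells without removing that medium. They arrive in suspension in nominally up to 2.5 µM CM-DiI, an ordinary staining concentration, and remain there for a day.

Could the dye be spent by then? You added 5 nmol, and a monolayer is unlikely to take up nearly all of it. Serum binding and precipitation will slow labelling, but lipoproteins exchange dye with membranes, and cells ingest aggregates. Even a small remainder should lift recipients above a gate set on unstained monocultures. Cytochalasin would not stop dye partitioning into their membranes.

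At the cytometer, stem cells that had lost their green signal could also appear as CFDA-negative, DiI-positive singlets. However, the label binds covalently to proteins, and a 10 µM load should remain bright after one day. These cells would also have to vastly outnumber the recipients to explain your result, so I would dismiss this.

The likeliest explanation is therefore direct staining by leftover DiI. Vesicle transfer may occur underneath it, but this result cannot demonstrate that or exclude a role for nanotubes. Label the stem cells first, wash several times with serum-containing medium, and ideally replate them in fresh wells before adding recipients. To confirm the artefact, run your present protocol in a well without stem cells, where I expect the nucleus pulposus cells to become just as uniformly positive. In the revised experiment, expose recipients to the final wash to check for carryover before attributing any signal to transfer.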